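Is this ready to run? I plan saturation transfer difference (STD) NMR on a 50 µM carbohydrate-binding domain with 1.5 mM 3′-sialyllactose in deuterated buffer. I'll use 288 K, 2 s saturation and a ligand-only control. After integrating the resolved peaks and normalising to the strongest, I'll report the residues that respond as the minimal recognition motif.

**Best answer**

Your last step turns "not seen" into "not needed". That fails whenever a measurement depends on something beyond the process you care about, because the process can carry on without it. Audiologists meet this with cochlear implants: the EEG response to a change in stimulation can vanish, for reasons unknown, while another response shows that the brain still follows the modulation.

Your integrals depend on resolved, nonexchangeable protons lying close to the protein. Binding can instead use galactose O4 and C6, whose nearby protons are lost in the crowded region. You could therefore publish a motif that is too small to bind detectably.

If only sialic acid lights up, you still won't know that it suffices. Galactose can make about 30% of the interface with even its linkage proton silent. Before running, add matched samples of 6′-sialyllactose and 2-O-methyl-α-Neu5Ac. You can mix the two isomers, telling them apart by their sialic acid equatorial H3 peaks, but retest a silent isomer alone in case competition hides it. Call sialic acid sufficient if all three ligands bind. If only the parent binds, report that galactose and its linkage are probably required.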